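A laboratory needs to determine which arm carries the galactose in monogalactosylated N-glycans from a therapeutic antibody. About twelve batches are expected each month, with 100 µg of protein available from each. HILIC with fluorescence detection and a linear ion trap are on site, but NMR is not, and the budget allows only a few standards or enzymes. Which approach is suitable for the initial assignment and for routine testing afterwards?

Use negative ion MS/MS on the trap to assign the arms once, then HILIC with fluorescence detection for every batch. An amide column resolves the two G1F isomers, with the 6-arm galactosylated form normally eluting first, so routine testing needs only retention times and peak areas.

For the initial assignment:

- Release the glycans from about 40 µg of denatured antibody with PNGase F, keeping the rest for a repeat. Label with 2-AB at 65 °C for two to three hours and remove excess dye by HILIC solid phase extraction.
- Separate on a 2.1 × 150 mm amide column at 60 °C and 0.4 mL/min. Start with a gradient from 75% to 60% acetonitrile over 40 minutes against 50 mM ammonium formate, pH 4.4.
- Analyze each G1F peak online, or collect and infuse it, pooling injections if necessary. Fragment the doubly deprotonated ion at m/z 871.3 or the singly deprotonated ion at 1743.7.
- Look for the D ion and its water loss, which report the composition of the 6-arm. A pair at m/z 688 and 670 places galactose on that arm, whereas 526 and 508 places it on the 3-arm. Use the peak centers to limit overlap.

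Spend the budget on PNGase F, a characterized reference antibody such as NISTmAb and, if affordable, one G1F standard of known arm. Ordinary beta-galactosidase confirms terminal galactose but does not identify the arm.

For routine testing, run the twelve batches with a blank and a reference prepared alongside them. Report each isomer as a percentage of total glycan area, together with their ratio. Set resolution and precision limits during validation, and repeat the MS whenever a shoulder or unexplained shift appears.

If the labeled glycans give weak D ions, coinjection with the known isomer is the simplest fallback. Sodium adduct MSn can also assign the arms, but needs more signal and expertise, so it is best reserved for instruments that perform poorly in negative mode. If you use it, call the galactosylated arm 3-linked only when the 90 Da loss is at least five times each of the 60 and 120 Da losses, since a 6-linked fragment also modestly favors 90 when the 3-arm was cleaved last.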